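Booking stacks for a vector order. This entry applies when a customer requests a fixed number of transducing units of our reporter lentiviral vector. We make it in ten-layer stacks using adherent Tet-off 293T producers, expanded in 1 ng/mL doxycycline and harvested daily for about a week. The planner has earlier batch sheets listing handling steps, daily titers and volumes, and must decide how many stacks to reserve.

1. Specify induction by draining and refilling, with no rinse. Medium changes dilute this much doxycycline sufficiently. Washing tends to reduce output and increase scatter, probably by loosening cells, which undermines any forecast.
2. Put the schedule on the batch sheet so that operators work alike. After 96 hours of growth, drain gently and slowly add 1,000–1,500 mL of warm doxycycline-free complete medium. Discard and refeed at 24 hours, then harvest daily from 48 hours until detachment is substantial.
3. Base the estimate on unrinsed batches. If none exist, run replicates first, because the benefit is too poorly established to correct washed results by a fixed factor.
4. Sum titer × volume over every harvest from each stack. Extrapolating from the peak overstates supply.
5. Prefer full-scale records. When scaling from single layers by area, provisionally deduct about a quarter, because tall stacks are less productive.
6. Divide the order by (yield per stack × downstream recovery fraction) and round up. Add reserve capacity to cover the spread between replicates.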